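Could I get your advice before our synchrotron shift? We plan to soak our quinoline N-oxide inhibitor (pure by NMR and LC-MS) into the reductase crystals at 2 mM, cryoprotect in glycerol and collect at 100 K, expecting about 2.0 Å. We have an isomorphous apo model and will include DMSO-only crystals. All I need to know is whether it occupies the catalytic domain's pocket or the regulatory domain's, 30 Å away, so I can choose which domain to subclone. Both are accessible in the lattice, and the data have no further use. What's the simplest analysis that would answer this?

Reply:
The first thing I would consider is whether the compound in the crystal will still be the one you checked by NMR. An N-oxide can lose its oxygen, and both a reductase and the electrons generated by X-rays could help it do so. Enzymatic turnover would need an electron donor, however, and your soak lists none. Reduction in the beam would happen at 100 K, where a quinoline cannot travel 30 Å to another pocket. You might see a weak oxygen, but the ring would still mark where the inhibitor bound.

Glycerol and DMSO deserve a thought because both will be far more concentrated than the inhibitor and readily settle into cavities. At 2.0 Å, though, a flat fused ring system should look quite different from either, and solvent bound equally in your DMSO-only crystals, cryoprotected the same way, will subtract out. Soaking could also shift the unit cell enough to spoil that subtraction, but this would show during scaling, and an ordinary difference map after rigid-body refinement would still locate the ligand.

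The remaining question is whether 2 mM could fill a weak secondary site. It could, but with both pockets accessible there is little reason for the weaker to fill while the tighter stays empty. You would see density in both, so the ambiguity would be obvious and would not quietly send you to the wrong domain. That possibility does not justify a concentration series in advance.

I would process the soaked and DMSO-only data with indexing consistent with the apo model, run a quick rigid-body refinement, and use the apo phases to calculate a soaked-minus-control Fo−Fo map. Inspect both pockets at about three sigma and subclone the domain containing the strong, quinoline-sized positive feature. You do not need to build the ligand, finish the refinement or collect a dose series. Provided the soak gives reasonable occupancy, I am confident that this one map will settle your choice.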